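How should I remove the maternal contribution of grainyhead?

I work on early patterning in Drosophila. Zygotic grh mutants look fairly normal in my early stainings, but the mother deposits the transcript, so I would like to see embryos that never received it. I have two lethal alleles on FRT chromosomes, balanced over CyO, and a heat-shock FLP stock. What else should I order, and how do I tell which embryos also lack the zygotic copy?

Most people would order the common 2R FRT ovoD stock, but that chromosome is lethal over grh alleles, so the mothers you need never appear. The transgene probably disrupts grh, although this is unmapped. You can check the lethality by crossing the balanced stocks without heat shock and looking for the expected third of non-balancer adults.

Order ubi-GFP on your FRT instead. For FRT42D, cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males, and heat-shock the larvae at 37°C for one to two hours on two consecutive days. Mate straight-winged virgin daughters to males without GFP, then hand-pick nonfluorescent embryos before fixing. Heterozygous germlines put GFP into every egg, so dark embryos come from mutant clones. Expect few, and confirm that unshocked mothers lay essentially none.

With heterozygous grh fathers, half the picked embryos also lack zygotic function. Be careful with CyO, ftz-lacZ, which may go undetected without maternal grh. If far fewer than half show stripes, validate another marker or report zygotic genotype as unknown.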